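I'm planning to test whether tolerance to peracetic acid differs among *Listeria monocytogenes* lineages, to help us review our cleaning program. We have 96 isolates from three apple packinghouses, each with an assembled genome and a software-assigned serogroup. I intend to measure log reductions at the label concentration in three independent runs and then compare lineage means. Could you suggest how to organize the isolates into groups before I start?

Most people would sort the spreadsheet by serogroup, putting IIb and IVb in lineage I and IIa and IIc in lineage II. That works for IIa isolates and most IIb clones from apple packinghouses. But the IIb marker, ORF2819, is also carried by ST1512, a lineage III sequence type. Any such strain would enter your lineage I mean and be missing from your lineage III mean, distorting the very comparison you want. Running the serogroup software again would change nothing, since the gene is really there.

Lineage III can reach about two fifths of a facility's isolates, although only a minority of them type as IIb. Your collection may include some, so settle the groups first.

1. Run all 96 assemblies through core-genome multilocus sequence typing. The 1,827-gene scheme is suitable.
2. Add reference genomes for lineages I, II, III and IV, using the same scheme.
3. Calculate pairwise allele differences and make a neighbor-joining tree from that matrix.
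4. Name the main branches from the references and label each isolate by where it sits. Whenever tree and serogroup disagree, use the tree.
5. Keep the serogroup markers in a separate column, and do not report them as antigenic serotypes.
6. Mark any isolate you cannot place as unconfirmed, and hold it out of the lineage comparison until it is resolved.

Next, count the isolates and distinct clones in each lineage and see how they are spread over the three packinghouses. A group consisting of one clone tells you little about a whole lineage. In the analysis, treat the three runs as repeated measurements of each isolate, and account for clone and facility.

Fix the groups from the tree before the first sanitizer run, and compare log reductions using those labels.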